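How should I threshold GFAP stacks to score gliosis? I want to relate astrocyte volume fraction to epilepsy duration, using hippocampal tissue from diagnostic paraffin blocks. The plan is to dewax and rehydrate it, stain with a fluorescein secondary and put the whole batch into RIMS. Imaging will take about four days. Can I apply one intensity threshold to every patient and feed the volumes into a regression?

Fluorescein sitting in RIMS for up to four days is what catches my eye. The medium's iohexol dims that dye, so fine processes can drop below your threshold and be scored as less gliosis. Thresholding can't recover processes lost in the background.

Try OPTIClear, which uses less iohexol and dims less, though you will still lose some signal. It is aqueous 20% N-methylglucamine, 25% 2,2′-thiodiethanol and 32% iohexol (each w/v), titrated to pH 7–8 with HCl. Soak tissue for a minimum of six hours at 37 °C and image in it.

Scan surplus stained pieces in buffer, divide them between the media and rescan without changing settings. Measure process signal over background, shallow and at full analysis depth, after equilibration and on day four. Staining looks better retained in OPTIClear after several days, but that hasn't been put into numbers, so your late measurement matters.

Stagger mounting so that every specimen waits equally long. Choose OPTIClear if it improves the ratio, keep RIMS if it doesn't, and only then set your threshold.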